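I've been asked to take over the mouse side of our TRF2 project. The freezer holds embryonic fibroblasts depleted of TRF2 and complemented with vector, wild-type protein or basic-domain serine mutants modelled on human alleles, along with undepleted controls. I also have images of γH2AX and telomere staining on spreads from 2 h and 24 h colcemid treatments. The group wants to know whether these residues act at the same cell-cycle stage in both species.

My first thought is to label the 2 h images as interphase damage. But that requires each mutant to keep the usual delay of around four hours before mitotic deprotection, and one substitution seems able to shorten it in human TRF2. I could report a species difference in stage when only the speed differs.

I can't borrow the human classifications either, since allele effects don't always carry over to mouse. I need untreated interphase nuclei from every line.

I'll run three biological replicates, counting damaged telomeres in 45 nuclei, 15 spreads after 2 h and 30 after 24 h of 100 ng/mL colcemid. Vector nuclei must show damage that wild-type protein suppresses. Then I'll subtract the wild-type rescue mean from each mutant mean, keeping assays and replicates separate.

Extra nuclear foci would make inheritance plausible. Extra 2 h foci with quiet nuclei would indicate accelerated mitotic deprotection. Extra foci only at 24 h would mean a long arrest is still required.

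Those categories are what I'll compare between species. Fixed samples only imply timing, so I'll check early alleles with G2 scoring and briefer arrests.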